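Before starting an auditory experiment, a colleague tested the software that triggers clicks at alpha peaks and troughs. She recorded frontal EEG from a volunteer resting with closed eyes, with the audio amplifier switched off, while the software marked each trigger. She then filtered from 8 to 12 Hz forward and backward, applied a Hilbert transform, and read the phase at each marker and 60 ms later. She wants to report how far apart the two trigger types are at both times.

Her analysis is appropriate. Zero-phase filtering becomes a concern when a stimulus evokes a response, which can spread backward through the filter and make conditions that were opposite at onset look nearly aligned 60 ms later. Here the amplifier was off, so the volunteer heard no clicks and there was no evoked response to spread. She should average exp(i × phase) within each trigger type at each time, using radians, and report the angle between the two means. The phases she has already extracted will serve.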